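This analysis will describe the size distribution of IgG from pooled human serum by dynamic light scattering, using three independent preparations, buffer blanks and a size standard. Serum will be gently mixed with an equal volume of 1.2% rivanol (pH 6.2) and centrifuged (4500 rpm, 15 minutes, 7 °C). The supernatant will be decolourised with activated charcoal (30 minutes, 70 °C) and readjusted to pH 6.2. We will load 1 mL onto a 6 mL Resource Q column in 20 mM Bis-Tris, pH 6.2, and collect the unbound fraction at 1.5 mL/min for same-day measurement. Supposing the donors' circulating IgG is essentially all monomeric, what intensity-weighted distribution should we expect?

We expect a broad distribution dominated by aggregates, roughly tens to hundreds of nanometres across, with the monomer peak near 11 nm weak or unresolved. Gentle mixing, surface contact and pH 6.2 buffer should do comparatively little, but 30 minutes at 70 °C reaches the unfolding range of IgG's CH2 and many Fab domains. Some protein will precipitate, while soluble aggregates can pass through the column. Because scattering per particle rises roughly with the sixth power of diameter, even a small surviving fraction will dominate. Aggregates in all three preparations would therefore say nothing about circulating IgG. To measure that, we will need to decolourise in the cold and confirm monomer content by size-exclusion chromatography.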